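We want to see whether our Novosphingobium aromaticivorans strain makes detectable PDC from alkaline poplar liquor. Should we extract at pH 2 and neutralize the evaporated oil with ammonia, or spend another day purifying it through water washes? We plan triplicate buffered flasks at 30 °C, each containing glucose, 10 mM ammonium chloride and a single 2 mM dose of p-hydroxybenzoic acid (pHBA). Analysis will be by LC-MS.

Neutralizing a whole extract means supplying a cation for every acid group in it, useful or otherwise. For poplar oil, that can mean about four ammonium ions per pHBA, probably because other acids come along. Strong feeds made this way convert badly.

Inhibition depends on the final concentration, though, and begins around 100 mM ammonium for this organism. Your dose contributes about 8 mM. With the medium included, you reach only about 18 mM, and anything else in the oil is diluted correspondingly. Further purification would lower an ammonium level that is already comfortable.

Use the oil and save the day. Dose by its assayed pHBA content, and compare the PDC signal at inoculation with that after incubation.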